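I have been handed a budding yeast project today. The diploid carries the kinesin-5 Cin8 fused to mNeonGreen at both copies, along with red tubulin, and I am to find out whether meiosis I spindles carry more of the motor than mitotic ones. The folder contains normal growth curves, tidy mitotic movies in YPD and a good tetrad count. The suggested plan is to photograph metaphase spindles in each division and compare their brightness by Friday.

What I lack is any evidence that meiosis I spindles behave normally in this strain. In fission yeast, motor fusions can pass these same checks and still be partly defective in that division, since a faulty spindle often goes on to give four spores. That knowledge covers only a few constructs and is not established for budding yeast, so I need to test it here. If the tag changes metaphase, my snapshots would compare a healthy spindle with an impaired one.

I will first list what weak Cin8 should look like, such as delayed pole separation and short or collapsing spindles, and score those directly.

Then I need an otherwise identical diploid with untagged Cin8. I will film both strains in YPD mitosis, in meiosis I, and in mitosis under conditions as near to sporulation medium as possible. Fission yeast mating pads supply dividing vegetative cells, but my sporulation medium stops budding. Acetate presporulation medium will have to serve as an imperfect control for nutrition.

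I will start with a stack a minute for three to four hours, extending this if needed to reach spindle breakdown, since defects may appear late. Each length trace gets cut into assembly, plateau and elongation. For each piece I will compare duration, length, velocity and defect frequency between strains under identical conditions. Around twenty cells per group should show big changes. Seeing no failures in n cells only caps their rate near 3/n, so getting down to 5% takes sixty.

Only then can I choose when to measure, and it must be a phase that matches the untagged strain in both divisions. I will sum-project, subtract background, integrate the green line scan and divide by the corresponding tubulin signal, so extra microtubules do not pass for motor enrichment.

Any altered phase needs confirming with untagged cells or another fusion. My report will say that a partly functional fusion may not reflect native amounts.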